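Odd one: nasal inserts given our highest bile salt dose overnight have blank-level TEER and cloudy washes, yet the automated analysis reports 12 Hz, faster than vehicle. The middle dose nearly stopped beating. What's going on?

The 12 Hz is almost certainly an artefact. Blank-level TEER and cloudy washes suggest that the bile salt, a detergent, has lysed or stripped the epithelium. With no cilia beating, the software can still pick a peak from noise, vibration, lamp flicker or jiggling debris. Less likely, it is reporting a few surviving cells as though they represented the whole insert.

I would check in this order:

1. Watch the raw videos slowly beside vehicle, and inspect the inserts for bare membrane. This will probably settle it.
2. Run resazurin on the filmed inserts, since TEER can also collapse in tissue that survives. If doubt remains, stain for nuclei and acetylated tubulin. LDH can mislead if you have already washed the released enzyme away.
3. Compare power spectra. Real beating gives clear peaks that vary between ciliated patches, whereas noise is weak and broad, and interference gives the same sharp peak everywhere. Active area cannot validate the frequency, because it comes from the same pixel fluctuations and can also rebound in dead tissue.
4. Film a blank or fixed insert with identical settings. If it also reads about 12 Hz, the signal is instrumental. A peak that shifts with frame rate suggests aliased flicker or vibration.

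Report inserts with low viability plus barrier collapse or cell loss as cytotoxic, and leave them out of both frequency and active area fits. No cutoff is validated, so start at 50% of vehicle viability and check it against staining. In survivors, keep low active areas, but fit frequency only where beating is visible and exceeds your blank's amplitude and active area. The middle dose may also be toxic, so check its viability, TEER and recovery after washout, and add lower doses and earlier readings next time.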